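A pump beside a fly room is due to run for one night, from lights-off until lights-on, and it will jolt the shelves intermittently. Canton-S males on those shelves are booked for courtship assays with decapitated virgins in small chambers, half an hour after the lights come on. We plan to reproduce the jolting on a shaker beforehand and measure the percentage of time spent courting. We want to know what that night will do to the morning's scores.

Begin with what produces a score. A male's courtship reflects his ordinary tendency to court, the disturbance he receives and the hour of testing. Write the expected score as C(schedule, test time), with lights-on at ZT0.

The schedule matters. In these males, ZT12-ZT0 shaking leaves morning courtship roughly intact, ZT16-ZT4 lowers it, and 16 hours impairs it severely. An overnight experiment therefore misleads when it is used to ask whether sleep loss can affect courtship at all.

Here, however, the pump fixes the schedule at ZT12-ZT0, and the booking fixes the test at ZT0.5. The quantity we need is:

D = C(shaken ZT12-ZT0, ZT0.5) − C(undisturbed, ZT0.5).

Each term can be estimated by one group's mean. Substituting 16 hours would estimate the effect of something the pump will never do. Because D includes every consequence of the jolting, it also needs no group to separate shaking from lost sleep.

Randomly assign males to the overnight shaker or a quiet shelf, assay them together at ZT0.5, and report the difference in means, with its confidence interval, as the effect of that night.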